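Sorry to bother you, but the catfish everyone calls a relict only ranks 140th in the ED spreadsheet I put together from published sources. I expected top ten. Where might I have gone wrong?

The likeliest problem is mixing sources, since ED scores from different trees aren't necessarily comparable. Check in this order:

1. Sort by source. If one paper dominates the top, rerank using a single tree and metric, such as fair proportion on the Fish Tree of Life.
2. Count the catfish's close relatives. An ancient branch is shared among all its living descendants, so 140th could be right, and "relict" sometimes just describes a shrunken range.
3. Check whether it and the species above it were placed using DNA. Scores imputed from relatives can bury an old lineage or inflate its rivals. The bias varies by method and clade, so check any such scores against a newer dated tree.
4. Look for synonyms, numbers stored as text, or EDGE scores mixed with ED.

As a quick test, its ED can't be less than the time since it split from its closest living relative. An independently dated split older than your tenth species' ED supports a top ten place.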